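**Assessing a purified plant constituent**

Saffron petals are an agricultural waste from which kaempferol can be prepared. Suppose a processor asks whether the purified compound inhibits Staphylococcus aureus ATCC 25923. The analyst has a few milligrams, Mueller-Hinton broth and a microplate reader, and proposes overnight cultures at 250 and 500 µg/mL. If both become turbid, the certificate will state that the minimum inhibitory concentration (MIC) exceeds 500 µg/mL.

That statement would not follow from those readings. In broth cultures of this strain, kaempferol inhibits over a narrow band of concentrations, and growth, measured as turbidity, returns at two to four times the MIC. Quercetin and galangin behave similarly. Both proposed doses could lie above the effective band. Because results vary between laboratories, the analyst should establish the pattern in the culture at hand with a complete dilution series.

1. Dissolve the kaempferol in DMSO at 10.24 mg/mL and make six successive twofold dilutions in DMSO.
2. Dispense 10 µL of each of the seven solutions into triplicate wells. Bring each to 200 µL with Mueller-Hinton broth containing about 5 × 10^5 CFU/mL. This gives 8–512 µg/mL, all in 5% DMSO.
3. Add growth controls, solvent controls and a cell-free compound blank for every concentration. Flavonols are colored and poorly soluble, and the reader registers particles as well as bacteria.
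4. Incubate at 37 °C for 20–24 hours, measure OD600 in all wells, and subtract the corresponding blanks.
5. If inhibition weakens as the dose rises, confirm this with colony counts or replicated, blank-corrected growth curves read hourly for 24 hours. Curves also reveal temporary inhibition that has vanished by the next day.

The reason for the reversal is unsettled. One possibility is that the compound precipitates or aggregates, reducing the dissolved dose or creating cloudiness that looks like growth. The series finds activity at low doses regardless of the explanation.

The certificate should give the lowest concentration that prevents growth, together with any higher concentrations that permit it. Only if every test well grows should it read "MIC > 512 µg/mL, range tested 8–512 µg/mL."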